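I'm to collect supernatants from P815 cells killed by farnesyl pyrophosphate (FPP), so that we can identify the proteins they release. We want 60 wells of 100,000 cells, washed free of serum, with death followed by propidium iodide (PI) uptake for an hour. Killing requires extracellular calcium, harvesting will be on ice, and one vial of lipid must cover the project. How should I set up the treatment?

Serum proteins swamping the samples would be the usual worry, but the cells will be washed free of serum.

I'm less comfortable that two ingredients which I need can react with each other. When an agent and its required partner form a poorly soluble product, putting them together can take the agent out of solution before it reaches its target. Needing both doesn't necessarily mean needing both from the start.

My agent carries a pyrophosphate group, and its partner is calcium. FPP can precipitate in calcium-containing buffers, which probably lowers the dose that cells receive. If I reach for Tyrode's buffer, I'll either harvest from mostly living cells or drain the vial to compensate. A calcium-free stock won't help, because the two still meet in the well.

So the cells get FPP first and calcium last. That format gives detectable death at 9–12 µg/mL, against 30–60 in Tyrode's, although other differences between the buffers may contribute. My pilot will compare both orders in saline at 6, 9, 12, 18 and 30 µg/mL, and I'll take the lowest dose that reliably kills enough cells.

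For the harvest, I'll wash twice in calcium-free PBS, plate in 80 µL of 0.9% NaCl with PI, and mix in 20 µL of 5× FPP in saline. Every well will wait 10 minutes before I start the killing with CaCl₂ to 2 mM.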